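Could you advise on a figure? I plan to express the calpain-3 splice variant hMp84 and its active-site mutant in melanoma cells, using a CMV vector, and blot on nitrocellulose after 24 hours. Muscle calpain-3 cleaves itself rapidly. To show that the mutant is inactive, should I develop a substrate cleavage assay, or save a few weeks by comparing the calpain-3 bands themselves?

Your shortcut relies on a protein staying whole once it can no longer cut itself. But a catalytic mutation leaves the cleavage sites in place, available to any other enzyme that recognises them. How much self-cleavage contributes may also change when a protein is spliced differently or put in another kind of cell.

You are making both changes relative to muscle calpain-3. The blot could therefore understate what the mutation has done, and you might discard a good construct because it still breaks into pieces.

Take the substrate route. In melanoma cells, hMp84 and its mutant give comparable 84 kDa bands and much the same fragments, including a prominent one near 60 kDa. The mutant's fragments may be somewhat lighter. Other cellular proteases are probably responsible, though none has been identified and the evidence is qualitative. Despite the matching lanes, the wild type reduces cell numbers and causes detachment, while the mutant does little.

Transfect empty vector, wild type and mutant side by side, and harvest them together, keeping attached and floating cells separate. Lyse a parallel sample directly in denaturing buffer to exclude cleavage during extraction. If the mutant is inactive, substrate cleavage should rise with wild type and stay at the vector level with the mutant, however alike their calpain-3 bands look.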